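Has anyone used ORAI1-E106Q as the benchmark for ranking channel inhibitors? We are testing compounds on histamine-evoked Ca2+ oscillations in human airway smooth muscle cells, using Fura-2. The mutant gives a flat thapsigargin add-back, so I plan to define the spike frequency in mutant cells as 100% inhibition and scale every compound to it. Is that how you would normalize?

Define 100% with a zero-entry control in the histamine assay itself. Record vehicle, mutant and 5 µM Gd3+ groups together in 2 mM Ca2+, confirming the Gd3+ block against Ca2+-free buffer. Also give spiking mutant cells Gd3+. If they stop, entry probably remained.

A flat add-back can apparently hide enough influx to sustain oscillations, which would inflate your inhibition percentages. With carbachol, E106Q may leave HEK293 cells spiking yet largely stops HSG salivary cells. Neither outcome predicts airway muscle given histamine, so check directly.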